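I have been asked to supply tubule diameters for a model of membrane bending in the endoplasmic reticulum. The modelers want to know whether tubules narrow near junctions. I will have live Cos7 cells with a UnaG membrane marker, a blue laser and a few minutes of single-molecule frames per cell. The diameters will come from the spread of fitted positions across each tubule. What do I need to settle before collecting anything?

Localization error inflates my widths and could hide a narrowing, so I need photons. Aerated medium would sacrifice them, since UnaG mainly goes dark through photo-oxidation of its bilirubin. Removing oxygen makes molecules brighter in fixed cells and leaves live-cell blinking intact. The size of the live gain isn't known, so I'll estimate precision from my own frames.

I'll put 560 µg/mL glucose oxidase, 400 µg/mL catalase and 300–1000 nM bilirubin into phenol-red-free, high-glucose DMEM with 2% w/v glucose and 75 mM HEPES at pH 8. I'll use 488 nm at roughly 300 W/cm². Long exposure at that level immobilizes unprotected Cos7 cells, while this mixture lets them survive for hours after a few minutes of it.

Motion also widens tubules, so I'll build one-second images with high-density analysis. Since survival doesn't show that the cells are normal, I'll compare their shape, movement and viability with unlit cells in this medium and in their usual one. If they hold up, the modelers get diameters measured with scavenger and bilirubin.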